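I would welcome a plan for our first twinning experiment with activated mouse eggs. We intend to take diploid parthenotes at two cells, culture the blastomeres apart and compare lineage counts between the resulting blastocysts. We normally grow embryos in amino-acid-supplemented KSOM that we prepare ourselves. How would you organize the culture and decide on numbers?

Start with a commercial single-step human IVF medium. SAGE 1-Step, G-TL, Global, CSC and GM501 all support substantial blastocyst formation from these halves, with no established winner. In home-made KSOM(aa) they develop erratically, although intact parthenotes and fertilized halves do well, so those controls cannot predict your yield. The reason remains unknown. This is documented for B6C3F1 oocytes, strontium with latrunculin B, and atmospheric oxygen, and a pilot will show whether it applies to you.

Separate the cells within 5 hours of first cleavage, a window borrowed from fertilized embryos. Put each zona-free cell in 75 µL in a round-bottomed 96-well plate. Leave it for 72 hours at 37°C under 6% CO₂ in air, without oil or medium changes.

For the pilot, distribute one activation batch between both media, never putting sisters in different ones, and include intact parthenotes. Score each pair for two, one or no blastocysts.

Retain your own medium only if the halves do equally well in it. Divide the pairs you need by your complete-pair yield, then increase that number for losses at activation, splitting and imaging.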